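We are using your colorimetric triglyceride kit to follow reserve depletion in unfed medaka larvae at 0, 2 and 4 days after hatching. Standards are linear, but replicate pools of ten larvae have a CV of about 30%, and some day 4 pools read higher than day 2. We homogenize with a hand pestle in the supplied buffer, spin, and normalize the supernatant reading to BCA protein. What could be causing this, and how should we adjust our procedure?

The likeliest cause is uneven lipid recovery. Much of a medaka hatchling's triglyceride is in its oil globule, and released oil sticks to plastic or floats during the spin, so each supernatant aliquot captures a different amount. Protein also falls during starvation, which can make day 4 look higher than day 2.

I would make these changes, in order:

- Homogenize with beads or a sonicator until no fragments remain, starting with ten drained larvae in 100 to 200 µL. Set aside a BCA aliquot before heating.
- Emulsify the lipid. A common method uses 5% NP-40, heated to 80 to 100 °C for 2 to 5 minutes, then cooled, vortexed and heated again. Check detergent compatibility by treating standards identically.
- Spin briefly at room temperature, then transfer and mix the entire supernatant, including any surface film, before pipetting.
- Report triglyceride per larva, with protein listed separately.
- Subtract a well without lipase for each sample, if your kit format allows, to correct for free glycerol and color.

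First, recalculate your existing data per larva. If the reversal disappears, normalization explains it. Then split one large, well-mixed homogenate and run three aliquots by each method. Higher readings and a CV near 10% or less would confirm a recovery problem. If scatter persists, use a Folch extraction, dry it down and redissolve in detergent buffer.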